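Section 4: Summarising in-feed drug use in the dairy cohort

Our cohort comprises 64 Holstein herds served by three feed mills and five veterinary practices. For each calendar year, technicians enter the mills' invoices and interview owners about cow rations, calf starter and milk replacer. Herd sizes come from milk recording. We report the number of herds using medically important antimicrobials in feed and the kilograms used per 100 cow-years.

1. Collect sales ledgers and all prescriptions valid that year, handwritten ones included, from the five practices. This step matters most. Their direct premix sales never reach mill invoices and may go unmentioned by owners, so two matching sources can overlook around half the user herds. That estimate rests on few herds, so never use it as a multiplier.

2. Question owners about outbreak treatments and veterinary products mixed into feed or milk, since brief courses may be forgotten.

3. Label prescriptions as mill-filled, practice-filled or unfilled, checking the ledgers first so that real purchases are not discarded. Look also for deliveries lacking prescriptions, because those count too.

4. Include each herd with any purchase or reported use, because no source is complete. Keep unfilled prescriptions apart.

5. Multiply feed kilograms by drug concentration in mg/kg and divide by 1,000,000 for kilograms of drug. Prorate to the year, divide by cow-years and multiply by 100 to allow for herd size.

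6. Tabulate medically important drugs separately, because ionophores swamp the totals. If any practice withholds records, call the count a minimum.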